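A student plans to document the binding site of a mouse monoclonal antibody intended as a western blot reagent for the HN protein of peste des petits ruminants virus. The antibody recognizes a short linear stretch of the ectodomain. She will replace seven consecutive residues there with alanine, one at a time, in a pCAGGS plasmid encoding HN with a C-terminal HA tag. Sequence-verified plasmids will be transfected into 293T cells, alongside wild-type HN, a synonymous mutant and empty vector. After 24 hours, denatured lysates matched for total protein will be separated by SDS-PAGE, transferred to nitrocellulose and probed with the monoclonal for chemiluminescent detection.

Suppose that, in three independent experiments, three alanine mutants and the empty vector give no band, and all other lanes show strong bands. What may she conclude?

I picture myself as an HN molecule with one new alanine. For much of the 24 hours, a strong promoter keeps copies of me entering the endoplasmic reticulum, where I am glycosylated and try to fold. If I succeed, I travel to the surface. If I fail, I am held back and eventually degraded. Could my lane be blank simply because I am gone?

That would require my abundance to fall from a strong chemiluminescent signal to nothing, roughly tenfold to a hundredfold, for three separate substitutions while their neighbours remain strong. Misfolding can certainly lower my level, but fresh copies keep arriving, and those trapped inside the cell still enter the lysate. I would usually leave at least a weak band. Sequence verification and three consistent experiments also make a faulty construct or failed transfection unlikely.

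Then SDS unfolds me, and I reach the membrane with my native shape largely erased. One alanine will hardly alter my transfer. What the antibody now meets is my short linear sequence, and losing one key side chain there can readily abolish binding. Three essential residues among seven is an ordinary pattern for such an epitope.

I would conclude that those three residues are very likely critical for recognition of denatured HN, while the other four individually tolerate alanine. This does not establish direct contacts or the epitope's full boundaries. Since protein presence has so far been inferred, she should probe the same lysates with anti-HA to document it, and I expect all three mutants to appear.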